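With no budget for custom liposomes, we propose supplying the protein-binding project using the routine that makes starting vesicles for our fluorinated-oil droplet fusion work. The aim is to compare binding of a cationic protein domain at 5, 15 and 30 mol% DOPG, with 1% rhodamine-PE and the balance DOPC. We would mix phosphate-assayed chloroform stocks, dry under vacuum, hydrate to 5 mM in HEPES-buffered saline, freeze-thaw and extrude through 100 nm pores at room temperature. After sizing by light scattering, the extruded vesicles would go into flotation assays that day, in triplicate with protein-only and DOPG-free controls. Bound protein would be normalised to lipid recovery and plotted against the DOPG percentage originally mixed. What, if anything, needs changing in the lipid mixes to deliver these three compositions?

What matters is whether the DOPG fraction you mix is the fraction your protein meets. In droplet fusion work, composition can shift as lipids encounter oil, surfactant and a charged interface. Your vesicles are taken straight after extrusion, however, so they never meet those conditions, and any shift would have to arise in the preparation itself.

Stock concentration is the first possible source, and your phosphate assays cover it. Mixing in chloroform and drying under vacuum retains all three lipids. Could hydration or extrusion then favour one of them? That is a concern when a component is in the gel phase or separates into domains, but DOPC and DOPG have identical chains and both melt near −18 °C. At room temperature in HEPES-buffered saline they are fluid and mix well. Both are also far too insoluble for a meaningful share of 5 mM lipid to escape into the buffer. You may lose some material in the extruder, but it should leave as whole bilayer, lowering the amount without changing the ratio, and you are normalising to recovered lipid.

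The protein sees only the outer leaflet, so I also considered uneven distribution across the bilayer. At around 100 nm, curvature is mild, and any asymmetry should be small beside your twofold and threefold steps in DOPG. Charge can affect the number of layers and hence the accessible surface, but freeze-thawing followed by extrusion should give mostly single bilayers throughout. Light scattering will flag size differences, and same-day use leaves little time for degradation.

Finally, rhodamine-PE adds about one percent of negative lipid, but it does so equally in every mix, and your DOPG-free control captures its contribution.

Nothing in the mixes needs changing. Use DOPG:DOPC:rhodamine-PE molar ratios of 5:94:1, 15:84:1 and 30:69:1, with 0:99:1 for the control, and plot binding against the percentage mixed, as you proposed.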